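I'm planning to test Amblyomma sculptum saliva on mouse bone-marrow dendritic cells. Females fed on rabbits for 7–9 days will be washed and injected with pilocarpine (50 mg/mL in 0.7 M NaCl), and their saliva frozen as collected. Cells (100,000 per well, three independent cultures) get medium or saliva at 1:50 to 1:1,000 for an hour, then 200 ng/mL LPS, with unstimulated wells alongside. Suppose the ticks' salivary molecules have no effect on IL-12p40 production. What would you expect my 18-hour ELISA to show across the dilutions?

Picture one of your dendritic cells as the saliva arrives. Its medium changes by at most 2%, so the first thing it might notice is salt. Even if the saliva were as salty as the injected 0.7 M solution, 1:50 would add only 14 mM NaCl. Real saliva should be much closer to isotonic, leaving an osmotic change too small to alter IL-12p40 appreciably.

The cell may also meet pilocarpine, which does carry over into induced saliva. Your stock is about 200 mM, and dilution within the tick could leave roughly millimolar levels in the saliva. As a rough estimate, that means tens to a few hundred micromolar at 1:50, and twentyfold less at 1:1,000. This is enough to engage muscarinic receptors during the hour's wait, so dilution alone doesn't dismiss it. However, pilocarpine is a partial agonist, and muscarinic signalling is not a strong brake on this response. The familiar cholinergic suppression of cytokines works mainly through nicotinic receptors. Nonspecific toxicity would probably need concentrations approaching millimolar in the well, which your dilutions make unlikely.

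The cell should therefore still be viable and responsive when 200 ng/mL LPS arrives. It activates NF-κB within minutes, transcribes Il12b over the following hours, and secretes p40 that accumulates until collection. To bend your dilution curve, the carried-over drug would have to blunt that strong, sustained response substantially, and a small shift at the highest concentration is more plausible.

I would expect an essentially flat result, with IL-12p40 close to the LPS-only value from 1:50 to 1:1,000 and far above the unstimulated wells. Dilute the supernatants into the ELISA's range so that the flatness is meaningful. If a dip does appear at 1:50, a pilocarpine-only control matched to the concentration in your saliva would show whether the drug is responsible.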